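Measurements often reward traits that they were never meant to measure. One method of gauging gene activity in yeast tags RNA as it is being made. Short genes come out too high, possibly because the copying enzymes shift position during tagging. Compare any two sets of genes that differ in length, and the shorter set gets unearned credit.

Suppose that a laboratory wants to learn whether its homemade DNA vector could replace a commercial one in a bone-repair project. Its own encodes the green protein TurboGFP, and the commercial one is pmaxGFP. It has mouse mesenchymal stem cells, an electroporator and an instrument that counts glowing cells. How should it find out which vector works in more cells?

Here too the rivals differ in a side trait that affects the reading. Counters miss faint objects, so a protein's glow can do for a vector what shortness does for a gene. A perfectly serviceable vector could be rejected.

Although these two green proteins are close relatives, the limited evidence shows that putting TurboGFP into the commercial vector lowers both the glow and the share of cells counted. The laboratory should therefore make precisely that swap, copying the signal that starts translation too, so that both vectors carry an identical reporter. It should then deliver equal numbers of DNA molecules, repeat on separate days, and compare the matched pair for both brightness and percent positive.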